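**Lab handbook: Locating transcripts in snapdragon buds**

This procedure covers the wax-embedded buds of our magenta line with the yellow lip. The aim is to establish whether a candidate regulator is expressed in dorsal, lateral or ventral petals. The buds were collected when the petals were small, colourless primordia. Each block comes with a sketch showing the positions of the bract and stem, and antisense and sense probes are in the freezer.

Petals that are patterned at fixation need photographing before dewaxing, because their pigment may survive embedding and then wash out during processing. These primordia had no colour when collected, so there is no pattern to lose. Follow the ordinary procedure.

1. Orient the block from its sketch and cut serial transverse sections. The bract marks the ventral side, which lets you identify each petal.
2. Mount the sections in order and dry them, so that they stay attached and can be followed through the bud.
3. Proceed directly to dewaxing and hybridization. Organ position is your reference, and it will remain visible afterwards.
4. Treat neighbouring sections with the sense probe for the same development time, to reveal nonspecific staining.
5. Photograph the developed slides and score each petal. One image holds both the anatomy and the signal.
6. Repeat with several buds, because an oblique cut can make uniform expression look one-sided.

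Report expression by petal identity and stage. These sections cannot show where later colour boundaries will fall.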